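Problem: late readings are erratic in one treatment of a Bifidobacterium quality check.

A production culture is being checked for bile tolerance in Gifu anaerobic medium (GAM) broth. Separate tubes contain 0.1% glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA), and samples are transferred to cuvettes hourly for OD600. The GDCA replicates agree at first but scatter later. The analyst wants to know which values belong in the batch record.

Likely cause: GAM cultures with 0.1% GDCA can gel little by little, until a pipette no longer collects a representative portion. The resulting error has no known size or direction. Averaging and blank subtraction cannot correct it, and plating suffers from the same sampling fault.

Remedy:

1. Tilt the tubes and try pipetting from them. Reject the readings from any culture that is thickening.
2. Prepare fresh medium with 0.05% GDCA. This is the key change that makes a six-hour run feasible. Leave GCA, TCA and TDCA at 0.1%. TDCA stays usable despite having GDCA's deoxycholate core, and precipitate from bile salt hydrolase activity on TDCA agar does not mean that broth readings will fail.
3. Incubate inoculated and uninoculated tubes of every condition anaerobically at 37°C for six hours, testing flow hourly. Gel in sterile tubes points to the medium. Gel confined to inoculated tubes suggests acid production or bile salt hydrolysis. Wherever it appears, decrease the concentration and check again.
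4. Repeat the assay with hourly readings, matched blanks and a bile-free control. After subtracting blanks, record 100 × treated OD600 / control OD600. This describes relative cloudiness, so use colony counts to establish whether cells died.
5. If the salts must be ranked for toxicity, include each at about 1 mM, which is roughly 0.05% for GDCA.
6. If the specification demands 0.1% GDCA or higher, switch to MRS agar containing about 0.1–0.75%. Confirm that the strain grows on bile-free plates, incubate anaerobically for five days, and record the lowest concentration that prevents growth.

Limits: Support for this diagnosis is slight and comes from work with lactobacilli. The timing, mechanism and role of cells remain unsettled, and other broths may behave differently. Use step 3 to confirm that 0.05% suits your organism and medium lot.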